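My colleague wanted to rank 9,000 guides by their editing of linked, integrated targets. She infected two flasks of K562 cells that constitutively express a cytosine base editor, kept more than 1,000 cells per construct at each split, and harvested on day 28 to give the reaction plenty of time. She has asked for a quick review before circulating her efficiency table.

Her table could understate editing. Beyond roughly three weeks, editing can decline and flasks can disagree, possibly because low-activity cells multiply faster. Her generous coverage offers no protection against that, and one endpoint cannot reveal it.

She should rerun both infections around harvests on days 10, 14 and 17. Because support for that window is limited, days 3, 6, 21 and 27 should bracket it. Wherever consecutive days show near-peak editing and agree with each other and between flasks, she should pool counts within each flask, reporting edited over total reads per guide and position.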